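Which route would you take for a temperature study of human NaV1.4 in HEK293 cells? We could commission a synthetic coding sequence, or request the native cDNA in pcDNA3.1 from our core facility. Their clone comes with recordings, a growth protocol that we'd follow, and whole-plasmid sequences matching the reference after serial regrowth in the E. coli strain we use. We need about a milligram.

Best answer. Codon bias is what people usually raise, but this is a human gene going into human cells.

Your job also means growing a long channel gene in bacteria, which can go wrong when damaged copies arise and their carriers outgrow the others. That probably underlies the trouble with poison frog NaV1.4. It rearranges even after standard optimization, and becomes stable when resynthesized with maximally different DNA encoding the same protein.

Such a takeover needs a sequence that is unstable under the growth conditions, however, and belonging to this gene family doesn't establish that. Many sodium channel genes propagate without recoding. The sequences after serial regrowth show that this exact plasmid holds together in your strain under the protocol you'll use, so synthesis has nothing to fix.

Request the core's clone. Pick a colony, grow it as they specify, make your preparation with the usual identity checks, and transfect.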